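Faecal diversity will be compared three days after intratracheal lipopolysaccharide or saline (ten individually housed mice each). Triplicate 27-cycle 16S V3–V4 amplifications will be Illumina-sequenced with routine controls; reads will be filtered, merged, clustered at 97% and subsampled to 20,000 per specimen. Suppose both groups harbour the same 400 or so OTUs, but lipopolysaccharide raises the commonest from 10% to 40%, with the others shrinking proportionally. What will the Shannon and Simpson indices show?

Both indices depend on evenness as well as richness, so they can change while the OTU list stays the same. Let p be the share of the commonest OTU. Because the others shrink proportionally, their diversity among themselves is unchanged.

The Shannon index is −p ln p − (1 − p) ln(1 − p) + (1 − p)H, where H is the Shannon index of the remainder. The first two terms total 0.33 at 10% and 0.67 at 40%, so the change is about 0.35 − 0.3H. With a rough, plausible H of 4 to 4.5, the index falls by 0.85 to 1.0.

Simpson's dominance is p² + (1 − p)²S, where S is the sum of squared proportions within the remainder. Taking S as roughly 0.02 gives 0.026 for saline and 0.167 for lipopolysaccharide, with the dominant OTU's own contribution rising from 0.01 to 0.16.

Subsampling to 20,000 reads could miss rare OTUs, especially after treatment, when the remainder receives 12,000 reads instead of 18,000. However, that still averages about 30 reads per OTU, and those missed carry very little weight in either index. The Shannon bias is roughly the OTU count divided by twice the depth, or 0.01. Even several times that is far below the expected change, and Simpson is less affected still. Observed richness may dip slightly, but sampling depth cannot create or conceal this difference.

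Both indices will therefore show clearly lower diversity after lipopolysaccharide. With these illustrative values, Shannon falls from about 4.4 to 3.4 in natural log units, and Simpson diversity (1 − D) from about 0.97 to 0.83, or from about 38 to 6 as inverse Simpson. If the software reports dominance D, that number rises. The change reflects reduced evenness, with no true loss of OTUs.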